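A reading that collects from several sources overstates whichever one it is named for. Two things I've been reading about share this fault.

Calipers around a small tumor in a mouse's cheek also grip muscle, so they can register a substantial volume where almost no tumor exists. Repeating the reading preserves the error, and it takes imaging to get a useful baseline.

In dilute microbial cultures given benzene and nitrate, nitrite is used to estimate benzene breakdown. But it can accumulate before any benzene goes, probably because other microbes feed on vitamins in the medium. The benzene itself has to be measured.

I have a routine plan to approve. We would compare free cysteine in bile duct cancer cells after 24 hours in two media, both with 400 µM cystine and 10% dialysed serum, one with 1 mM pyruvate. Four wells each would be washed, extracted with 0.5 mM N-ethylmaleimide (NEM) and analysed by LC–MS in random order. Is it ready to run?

I'd be naming the capped peak "free cysteine", so what else feeds it? Pyruvate holds cysteine in a reversible adduct, 2MTDC, which releases it as NEM drains the free pool. That is my cheek muscle, or my vitamin-derived nitrite. It inflates the pyruvate group especially, and I could call two different media equivalent.

The plan needs changing, because even 0.5 mM NEM reports free and bound together. Unlike the benzene workers, I'll have to settle for a surrogate. I'll add wells extracted in plain 80% methanol and measure 1DC and 3GC, which form irreversibly from cysteine and triose phosphates while the cells are alive. They give fold changes against labelled standards, but no concentrations. I'll confirm that they rise across 50–800 µM cystine and fall with 0.5 µM erastin, which blocks uptake, and check that pyruvate hasn't shifted the triose phosphates.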